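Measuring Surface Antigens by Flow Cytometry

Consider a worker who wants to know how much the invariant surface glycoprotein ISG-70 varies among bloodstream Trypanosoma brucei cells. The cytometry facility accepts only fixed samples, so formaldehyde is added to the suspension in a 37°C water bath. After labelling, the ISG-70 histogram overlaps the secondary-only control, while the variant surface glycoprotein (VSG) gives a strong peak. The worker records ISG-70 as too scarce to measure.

A cytometer reports bound antibody, which depends on access as well as abundance. Fixation at 37°C can abolish ISG-70 staining, probably because mobile VSG molecules become cross-linked above it. Cold fixation is thought to preserve gaps in the coat. A strong VSG peak says nothing about those gaps, and Triton cannot restore them, since it extracts lipid and leaves cross-linked protein behind.

The essential precaution is to cool the cells before any fixative reaches them. Mix the suspension with five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose. The glucose guards against coat shedding by starved cells. Centrifuge at 4°C, then wash and resuspend in the same cold buffer. Combine with an equal volume of chilled 6% paraformaldehyde for 10 minutes at 0°C. After two washes, blocking and labelling can proceed at room temperature.

The evidence for this effect is qualitative and comes from microscopy. On a cytometer, therefore, run both preparations at the same detector settings, each with its own background control, before drawing conclusions about abundance.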